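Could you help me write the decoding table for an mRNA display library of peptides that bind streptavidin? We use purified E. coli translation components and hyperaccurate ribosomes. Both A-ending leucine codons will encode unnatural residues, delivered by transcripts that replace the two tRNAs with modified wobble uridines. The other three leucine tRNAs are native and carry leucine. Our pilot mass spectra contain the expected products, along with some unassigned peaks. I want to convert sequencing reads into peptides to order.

A table written from your intended assignments could have you ordering peptides that never bound the target. Some A-ending positions may contain leucine, which sequencing cannot reveal. Native tRNAs can outcompete weaker transcripts even when mismatched, and although your ribosomes exclude G:A at the third position, they still accept an anticodon C opposite a codon A.

First, see whether the unassigned masses fit leucine substitutions. Next, replace the three native leucine tRNAs with transcripts so that the competitors are comparable in strength. Keep the hyperaccurate ribosomes.

Load each transcript with its own leucine isotopologue, pool equal charged amounts, and translate a reporter for each codon without free leucine or its synthetase. A reader's share is its overlap-corrected peak intensity divided by the total for all readers. Build the library only from codons with a clear winner.

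Finally, verify a combined template with your real residues. Begin near 10–15 µM per tRNA and move any losing reader toward 30 µM. Write the table once those product masses agree with it.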